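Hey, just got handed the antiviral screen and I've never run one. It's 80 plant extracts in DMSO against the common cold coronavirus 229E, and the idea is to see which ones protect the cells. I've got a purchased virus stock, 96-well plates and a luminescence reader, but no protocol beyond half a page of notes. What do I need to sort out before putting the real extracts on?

First establish conditions where the virus reliably kills the cells and a known antiviral rescues them. I'd measure survival with an ATP reagent such as CellTiter-Glo.

1. Arrange BSL-2 approval and training.
2. Get mycoplasma-free MRC-5 cells, or Huh-7 if your supplier recommends them. Seed about 10,000 per well overnight in white, clear-bottom plates, and infect in 2% serum at 33 to 35°C.
3. Grow a working stock, freeze single-use aliquots, and measure its TCID50 on those cells.
4. Try MOIs of 0.001 to 0.1, reading on days three to six. Choose the lowest dose that consistently kills 80 to 90%.
5. Check DMSO tolerance, and match it across wells at 0.5% or less.
6. Run a pilot with uninfected, virus-only and medium-only wells, plus a remdesivir dilution series from 10 µM down. Aim for a Z′ of at least 0.5 on two separate days, and keep these controls on every plate.

Then screen at 10 and 50 µg/mL in duplicate, with matching uninfected plates, because toxicity can hide protection. Fill the outer wells with PBS to limit evaporation.

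Look at the wells before adding reagent, since plant extracts can precipitate or quench luminescence. Retest anything giving over 50% protection in a dose response, and confirm that it reduces virus yield, as tannins often produce nonspecific hits.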